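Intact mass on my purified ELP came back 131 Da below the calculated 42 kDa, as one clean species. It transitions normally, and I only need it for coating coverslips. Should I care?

No, that's almost certainly loss of the initiator methionine, which removes 131 Da. E. coli methionine aminopeptidase routinely clips it off when the second residue is small, such as glycine, alanine, serine or proline, and many ELP constructs start that way. One clean species means the processing went essentially to completion, and losing that residue from a 42 kDa chain won't make a practical difference to your coating.

To close it out:

1. Check that your calculated mass included the methionine and that the second residue is a small one. If both are true, you need no further analysis.
2. Recalculate the average mass without it, and record that as the expected value so the next batch doesn't raise the same question. Your extinction coefficient at 280 nm is unchanged, and the correction to molarity is only about 0.3%.

If the second residue turns out to be bulky or charged, removal is less likely, so compare the sequence you used for the calculation with your plasmid sequencing result. Even then, I'd happily use this batch for a plain coating.

Go ahead with the coverslips as planned. The protein still has a free amino terminus if you're coupling through amines. For an even adsorbed layer, dissolve it cold and apply it below its transition temperature, since a cloudy solution tends to deposit patches.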